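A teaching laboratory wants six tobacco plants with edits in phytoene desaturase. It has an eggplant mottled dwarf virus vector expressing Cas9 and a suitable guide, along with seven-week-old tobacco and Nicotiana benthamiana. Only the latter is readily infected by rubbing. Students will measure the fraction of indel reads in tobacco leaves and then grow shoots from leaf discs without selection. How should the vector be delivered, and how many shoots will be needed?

Editing requires infection, so leaf frequency L rises with viral spread. Although phloem flow suggests putting tobacco on top, L is roughly tripled with tobacco as rootstock beneath an N. benthamiana scion inoculated after healing. Use that arrangement and measure L, since the evidence is limited.

Shoots then sample the leaf's cells. Unbiased sampling would give an edited fraction near L, but infected cells apparently regenerate poorly, leaving about L/2. Thus N shoots yield NL/2 edited plants, and k plants require N = 2k/L. If L is 0.5, six require 24, plus a margin.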